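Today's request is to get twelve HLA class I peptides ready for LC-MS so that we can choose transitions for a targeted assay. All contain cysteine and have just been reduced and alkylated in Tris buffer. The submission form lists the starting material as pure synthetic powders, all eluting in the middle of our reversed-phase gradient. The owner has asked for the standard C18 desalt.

Do I have any reason to change that? With HLA peptides pulled out of cells, I would. Those eluates can contain detergent and polymers that survive C18 and dampen the electrospray, along with hydrophilic ligands that barely stick. That is when I reach for a hydrophilic interaction tip.

But these began as pure powders, and their retention tells me that reversed phase holds them well. The only additions were buffer and small reagents, which an aqueous wash should remove. There is no cellular DNA to digest, nor any β2-microglobulin to make me restrict the elution strength. With no iron enrichment ahead, I have no reason to cap carboxyl groups either.

I'll do the job as requested. I'll condition a C18 tip with acetonitrile, equilibrate it in 0.1% trifluoroacetic acid, and apply the acidified mixture. After two rinses with the same aqueous acid, I'll collect in 60% acetonitrile, dry, and redissolve in 0.1% formic acid. On the first injection, I'll look for all twelve alkylated precursors and then pick their strongest distinctive fragments.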